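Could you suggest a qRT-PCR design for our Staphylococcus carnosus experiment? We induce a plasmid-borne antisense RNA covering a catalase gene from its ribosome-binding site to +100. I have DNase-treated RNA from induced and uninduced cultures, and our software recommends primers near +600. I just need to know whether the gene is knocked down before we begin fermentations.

Message can vanish where antisense binds yet persist downstream, so primers near +600 risk a false negative. Pairs entirely within the bound region also mislead, by amplifying antisense and plasmid.

Straddle the boundary instead, with the forward primer around +20 and the reverse around +180. This measures continuous message at the site, and the construct lacks the reverse primer's sequence. Confirm that chromosome-free plasmid gives no meaningful product.

Findings vary between labs, so check your gene by running both pairs on random-primed cDNA and reporting each reference-normalized induced-to-uninduced ratio separately.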